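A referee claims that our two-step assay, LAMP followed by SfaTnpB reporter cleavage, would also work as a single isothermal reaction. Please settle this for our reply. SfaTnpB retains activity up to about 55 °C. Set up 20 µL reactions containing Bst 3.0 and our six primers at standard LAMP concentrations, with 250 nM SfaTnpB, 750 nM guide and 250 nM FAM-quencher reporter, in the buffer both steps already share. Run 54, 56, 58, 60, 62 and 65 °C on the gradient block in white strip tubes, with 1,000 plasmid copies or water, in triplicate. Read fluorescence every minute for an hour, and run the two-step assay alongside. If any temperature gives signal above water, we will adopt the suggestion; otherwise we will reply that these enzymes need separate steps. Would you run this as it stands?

A single reaction needs conditions in which both enzymes work. Buffer is unlikely to be the obstacle, since the steps already share one. Standard LAMP primers total roughly 4.4 µM, about eighteen times the reporter concentration, and could compete for collateral cleavage, while TnpB could also cut template or primers before amplification finishes. Those risks, however, belong to the referee's proposal and are properly part of the test.

The temperature range matters more. With activity retained only to about 55 °C, five of the six settings lie above the nuclease's stated limit and the sixth is barely below it. The enzyme must also survive there until amplicon appears. Any useful overlap may therefore lie around 50 to 54 °C, which is almost unsampled.

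Could LAMP be too slow there to matter? A thousand copies in 20 µL is about 0.08 fM. Assuming detection requires around 1 nM target, some 24 doublings are needed, or one every 2.5 minutes to finish within an hour. Against a typical doubling time of 30 to 45 seconds near 65 °C, that allows a roughly threefold to fivefold slowdown, and less once reporter cleavage is included. Bst 3.0 retains activity in the low fifties, and nothing stated excludes these primers working there, although they might need longer than an hour.

A clear positive from the draft would thus be informative, but a negative would not show that separate steps are necessary. The two-step control verifies the reagents without showing whether amplification occurred at the cooler settings.

The experiment should be changed to 48, 50, 52, 54, 56 and 60 °C, read for two hours. Include parallel LAMP reactions with an intercalating dye and no TnpB at each temperature, so that failed amplification can be distinguished from failure on combining the enzymes. Confidence is high that this is the fairer test, while the success of the single reaction remains uncertain.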